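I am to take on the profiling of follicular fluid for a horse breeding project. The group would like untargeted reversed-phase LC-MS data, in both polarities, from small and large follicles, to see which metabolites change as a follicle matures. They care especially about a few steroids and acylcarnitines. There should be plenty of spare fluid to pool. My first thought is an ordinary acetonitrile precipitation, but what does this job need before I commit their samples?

If this were plasma, I would simply bring it to 1% formic acid before the acetonitrile. There, doing so raises average signal in both polarities and improves reproducibility, mostly in positive mode, so my default could be costing me data quality. The benefit is not established in follicular fluid, so I need a small pilot.

I will split one pool into ten 50 µL aliquots. Five get 5.6 µL of 10% aqueous formic acid, and five get 5.6 µL of water. The acid must go in first, since acidifying finished extracts does not raise signal. After mixing and equal contact times, I will precipitate them identically and inject them in random order with matched blanks.

I will compare raw intensities and coefficients of variation for shared features. Feature counts could mislead me, as plain acetonitrile gives slightly more even in plasma.

If acid gives higher intensities and lower variation while preserving the steroids and acylcarnitines, I will pretreat every sample, blank and pooled control. Otherwise, I will use plain acetonitrile throughout.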